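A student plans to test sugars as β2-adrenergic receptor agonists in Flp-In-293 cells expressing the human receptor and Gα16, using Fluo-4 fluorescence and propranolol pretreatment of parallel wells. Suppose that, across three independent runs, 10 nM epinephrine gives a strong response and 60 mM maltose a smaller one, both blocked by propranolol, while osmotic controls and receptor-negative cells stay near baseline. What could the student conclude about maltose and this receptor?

At 60 mM, my first worry would be that maltose disturbs the cells osmotically or acts through something else they express. Either effect would need to produce most of the signal, yet the osmotic controls and receptor-negative cells stay near baseline. Propranolol can have nonspecific membrane effects at high concentrations, but the receptor-negative result independently points to the receptor.

You might also wonder whether Gα16 creates a sensitivity that the receptor would otherwise lack. The G protein partner can shift potency and efficacy, and overexpression can amplify weak agonism. However, Gα16 couples on the cytoplasmic side and generally reports activation that the ligand has caused. Creating recognition of a new ligand class would be a much larger change, and nothing here suggests it. It limits extrapolation to native Gs signalling without undermining this result.

The student can conclude that 60 mM maltose activates the human β2 receptor in these cells in a propranolol-sensitive way, behaving as an apparent low-potency agonist. One concentration does not establish partial agonism, the binding site or a physiological role. A concentration–response curve and a cAMP assay would be the natural extensions.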